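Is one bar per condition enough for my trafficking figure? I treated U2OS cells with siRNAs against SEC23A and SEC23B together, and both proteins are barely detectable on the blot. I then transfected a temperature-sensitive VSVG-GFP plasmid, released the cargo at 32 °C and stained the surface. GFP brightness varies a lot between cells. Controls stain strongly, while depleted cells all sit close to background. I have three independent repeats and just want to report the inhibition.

Yes, pool your healthy, GFP-positive cells and show one bar per condition. Calculate background-corrected surface/total signal for each cell, then report 100 × (1 − depleted median / control median) for each repeat.

Splitting cells by expression matters when export capacity is only partly reduced. With SEC23A alone depleted, SEC23B probably copes with modest cargo loads, so the many dimmer cells mask a defect in the bright ones. You removed both paralogs, which leaves no such backup and inhibits transport at ordinary loads too. A single summary describes a block this strong fairly.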